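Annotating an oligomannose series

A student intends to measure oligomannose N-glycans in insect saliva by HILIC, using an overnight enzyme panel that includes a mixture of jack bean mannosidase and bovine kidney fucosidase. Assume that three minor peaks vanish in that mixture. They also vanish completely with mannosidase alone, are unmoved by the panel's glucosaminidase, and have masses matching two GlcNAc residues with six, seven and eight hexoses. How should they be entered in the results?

Read the digest with mannosidase alone first. Complete loss there, with matching masses and resistance to glucosaminidase, supports the ordinary oligomannose assignment. The mixed digest misleads in a different circumstance, known from tsetse saliva, where minor GlcNAc-ended glycans partly survive mannosidase and then disappear when kidney fucosidase is included, despite having no fucose. These three peaks need no fucosidase to disappear, so nothing in that preparation bears on their identity. Enter all three as oligomannose and take their areas from the undigested profile.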